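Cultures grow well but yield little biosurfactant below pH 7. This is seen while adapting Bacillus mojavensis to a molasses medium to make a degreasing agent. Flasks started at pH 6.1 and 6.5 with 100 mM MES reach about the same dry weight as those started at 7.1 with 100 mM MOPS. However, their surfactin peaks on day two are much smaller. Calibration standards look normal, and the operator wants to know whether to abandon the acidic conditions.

Suspect the buffer before rejecting those conditions. MES at this concentration can reduce lipopeptide output severalfold in B. subtilis, even while holding pH well. Whether B. mojavensis on molasses responds similarly needs checking.

1. Rerun every pH with 100 mM MOPS as the only added buffer, using 20.9 g/L free acid. Adjust the finished medium at incubation temperature and sterilize by filtration. Tolerate the extra drift, since mixing in MES risks inhibiting the whole series.

2. Add unbuffered flasks and one diagnostic MES set, both at pH 6.5. Good growth with less surfactin than the unbuffered flasks implicates the buffer.

3. Track surfactin, dry weight and pH twice daily for at least three days, extending the run while titers increase. Day two may precede most of the accumulation.

4. If MES and MOPS differ at 6.5, distinguish inhibition from drift using pH-controlled cultures with and without MES.

5. Pick starting pH and harvest time from the full titer and pH curves. MOPS is weak near 6.1, so holding that value calls for automatic titration.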